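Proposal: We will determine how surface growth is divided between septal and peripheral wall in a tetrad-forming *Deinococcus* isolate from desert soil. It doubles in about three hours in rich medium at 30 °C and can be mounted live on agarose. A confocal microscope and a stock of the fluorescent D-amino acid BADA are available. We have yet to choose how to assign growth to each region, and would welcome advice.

Review: The task involves comparing two locations with a reporter that may not work equally well in both. Brightness reflects how readily a probe is incorporated as well as how much is being made, so a site that takes it up poorly has its contribution understated. If you simply apportioned BADA fluorescence, and the septa labelled badly, you would describe an organism that grows almost wholly at its periphery.

*D. radiodurans* invites exactly that mistake. Its septa come through a 30-minute live pulse virtually unstained while the outer wall labels, yet both regions expand. With no known cause, we cannot say whether your isolate shares the pattern.

I would therefore begin with 15 minutes in about 30 µM BADA, then 15 more with 15 µM Nile Red added. Wash, locate the septa by their membranes, and see whether they are green.

If they are red only, propose a chase based on lengths. Sample immediately and after one measured doubling, taking 40–50 stage-matched examples each time across independent cultures. Confirm that labelled cultures double normally and that the dye stays where it was incorporated. Trace the original wall into the daughters, excluding newly built septa. Lengthening of the green portion would then indicate peripheral growth, and lengthening of the red-only portion would indicate growth of septum-derived wall.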